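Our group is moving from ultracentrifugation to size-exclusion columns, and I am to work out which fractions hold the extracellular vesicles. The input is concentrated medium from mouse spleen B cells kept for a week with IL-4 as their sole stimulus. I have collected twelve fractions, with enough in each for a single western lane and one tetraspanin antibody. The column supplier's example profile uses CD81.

I should track these fractions with CD9. Changing the isolation method does not change what the cells released, and after a week in IL-4 alone their vesicles blot reliably for CD9 but not for CD81 or CD63. Those become strong with lipopolysaccharide and lipopolysaccharide plus IL-4, respectively. Copying the supplier could make a working column look empty. Since the evidence is limited, I will first test CD9 on some concentrated input. Then I will blot the fractions non-reduced and pool the early ones whose CD9 exceeds matching fractions of cell-free medium.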